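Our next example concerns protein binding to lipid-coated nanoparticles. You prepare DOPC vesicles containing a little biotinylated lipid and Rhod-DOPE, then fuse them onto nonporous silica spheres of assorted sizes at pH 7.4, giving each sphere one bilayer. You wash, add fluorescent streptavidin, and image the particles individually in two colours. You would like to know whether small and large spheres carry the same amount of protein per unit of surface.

Can rhodamine stand for area here? It can fail when Rhod-DOPE is premixed into ionizable-lipid nanoparticles. There it follows volume, probably because the negative dye is drawn inside with positively charged lipid during acidic mixing. But our spheres are solid silica. Lipid cannot enter them, so the dye stays in the coating, and its amount grows with area. Go ahead in the ordinary way. Subtract background, divide streptavidin intensity by rhodamine intensity, and plot that against the square root of rhodamine intensity, your relative radius. A flat line means equal coverage.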